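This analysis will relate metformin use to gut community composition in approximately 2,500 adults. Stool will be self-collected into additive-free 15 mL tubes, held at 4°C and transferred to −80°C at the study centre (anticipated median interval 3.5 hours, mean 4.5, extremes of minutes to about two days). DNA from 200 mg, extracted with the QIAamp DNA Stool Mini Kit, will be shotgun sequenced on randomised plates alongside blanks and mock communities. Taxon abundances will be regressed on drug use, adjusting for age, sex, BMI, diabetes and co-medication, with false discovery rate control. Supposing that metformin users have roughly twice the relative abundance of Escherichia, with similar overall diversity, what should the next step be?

The delay before freezing deserves a quick calculation, because Escherichia can bloom in unpreserved stool and your signal amounts to just one doubling. At room temperature that could take roughly an hour or a few hours, but growth essentially stops below about 7°C. A few grams in a 15 mL tube should cool within roughly half an hour to an hour, leaving little time to grow, and bacterial DNA changes little over your typical 3.5 to 4.5 hours in the cold. Even two days at 4°C should cause only modest shifts.

To create the result, metformin users would need an extra doubling on average compared with everyone else, which means systematically warmer handling. A few badly stored tubes could inflate a raw mean, but even twentyfold blooms in 5% of users would raise their geometric mean by only about 16%. Storage is therefore an unlikely explanation.

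The more substantial concern is that metformin use and diabetes overlap heavily, so your adjustment depends on having enough people with diabetes who do not take it. Those people may differ in disease severity or kidney function. This could shift the estimate, although explaining all of it would require a strong remaining imbalance. A direct drug effect is plausible, since metformin reaches high concentrations in the gut and alters glucose and bile acid handling. Similar overall diversity is no contradiction, as a genus moving from, say, 0.5% to 1% barely affects it.

I would treat this as a credible association and move on to replication, ideally sampling patients before and after they start metformin, with qPCR to establish whether Escherichia rises in absolute terms. In the existing data, compare users with non-users among people with diabetes and look for a dose relationship. Adding time to freezing as a covariate is a cheap check that I expect to change little, and your collection protocol can stay as it is.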